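# Assemble and isolate peptide scaffolds before adding enzyme

Fresh, unassembled preparations of some cationic dipeptide conjugates inhibit bacterial RubisCO, while their isolated nanotubes have little apparent effect. Growing the scaffold around the enzyme (co-assembly) therefore costs activity. Results vary widely between batches, and older powders, which can already contain nanotubes, typically do better. Loading preformed, isolated scaffolds consistently recovers more activity. The likely inhibitor is free peptide monomer, although residual trifluoroacetic acid (TFA) from synthesis and purification could be responsible instead. Isolating the scaffold first works either way, and the procedure takes about four days.

1. At pH 8, choose a cationic scaffold for enzymes with isoelectric points below 8, such as RubisCO. Similar neutral and anionic scaffolds fail, and some cationic ones precipitate RubisCO.
2. Assemble without enzyme in 50 mM Bicine-NaOH, 10 mM magnesium chloride, pH 8.0. Use 10–20 mM peptide for nanotubes or 2.5–5 mM for nanofibers. Sonicate for 15 seconds and leave for 64–72 hours at room temperature.
3. Pellet at 418,000 g for one hour at 4 °C, discard the supernatant, and resuspend in fresh buffer.
4. Add up to 1 mg/mL RubisCO to about 0.8 mg/mL scaffold for essentially complete capture. Recovery falls above 2 mg/mL RubisCO, probably through precipitation. At low loads on nanofibers, add 1 mg/mL bovine serum albumin to improve recovery.
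5. Incubate for 16–20 hours at 4 °C, pellet again, and resuspend. Expect about half to four-fifths of the free enzyme's activity.

To skip preassembly or judge another system, incubate enzyme in replicate for the loading time with buffer, newly made unassembled peptide at working concentration, equivalent isolated scaffold, or a peptide-free blank matching the peptide solution's measured pH and TFA. Assay without pelleting. If peptide inhibits and the blank doesn't, peptide is implicated. If both inhibit similarly, TFA or acidity is implicated. Either way, preassemble and isolate. If neither inhibits, try co-assembly. Change scaffold or loading if isolated scaffold costs well over half the activity.

Preformed scaffolds support both form I and form II RubisCO, as well as multienzyme cascades, although a cascade can lose more than half its activity. It isn't established whether fresh peptide inhibits other enzymes, or whether unrelated scaffolds behave similarly.

Use co-assembly when newly made, unassembled peptide leaves your enzyme fully active and loading is reproducible. If the enzyme must be enclosed during assembly, first confirm that enough activity survives. Otherwise, assemble and isolate the scaffold first, then add the enzyme.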